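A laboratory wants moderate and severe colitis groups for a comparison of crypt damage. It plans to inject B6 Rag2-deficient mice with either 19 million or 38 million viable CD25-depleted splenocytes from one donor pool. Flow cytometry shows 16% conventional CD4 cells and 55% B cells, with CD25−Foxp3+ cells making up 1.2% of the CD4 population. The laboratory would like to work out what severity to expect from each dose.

Begin with what enters the mouse. For a viable dose N and a subset fraction f, the number transferred is N × f. In a ratio of effector to regulatory T cells (Tregs), N cancels, which makes the larger dose look like more of the same. But Tregs are rebuilt in the recipient, partly by conversion of conventional cells, and that process depends on the number that was cancelled.

1. Calculate the conventional CD4 dose, which matters most here. The groups receive 19 × 0.16 ≈ 3 million and 38 × 0.16 ≈ 6 million. A pool of 2–3 million is too small to restore regulation, whereas about 6 million can do so if two partners are present.
2. Check the first partner, B cells, which let converted Tregs accumulate. The groups receive about 10 million and 21 million, and 10 million is enough. Extra B cells do little when T cells are few.
3. Check the second partner, the CD25−Foxp3+ cells missed by depletion. About 1% of CD4 cells is enough, so both groups qualify.
4. Combine the conditions. Only the larger dose meets all three. Expect severe colitis at 19 million and possibly normal colons at 38 million.
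5. Solve for a dose that produces disease: N = 3 million ÷ 0.16, or about 19 million. To give more T cells, deplete B cells or purify CD4 cells. Removing Foxp3+ cells with a reporter also works, but risks deaths before four weeks.
6. Test the prediction with both doses side by side. The evidence is thin, intermediate doses are unmapped, and microbiota or depletion efficiency may shift the boundary.
7. Measure Foxp3 among blood CD4 cells on days 14 and 28. By day 28, roughly 3–4% suggests disease and 8–9% suggests protection, though neither is a validated cutoff.
8. Score colons around day 28. Mice with too few converted Tregs can have severe colitis despite weight gain and a high total Treg frequency.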